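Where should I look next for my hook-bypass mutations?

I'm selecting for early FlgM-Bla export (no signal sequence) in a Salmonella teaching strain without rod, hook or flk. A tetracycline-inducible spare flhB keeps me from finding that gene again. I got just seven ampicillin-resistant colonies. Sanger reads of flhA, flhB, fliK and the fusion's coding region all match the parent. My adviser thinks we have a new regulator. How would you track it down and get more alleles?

Check secY and fliQ before proposing a new regulator. Your spare flhB suppresses the common class, and the rare classes left over lie outside the genes you read.

The decisive experiment is a fliP deletion in each mutant. Anything still resistant is reaching the periplasm without flagellar export. Usually that means a prl mutation in secY, which allows Sec to take your perfectly normal fusion. Look upstream too, as a deletion can attach the flgA signal peptide to it. Be ready to lose around half your collection here, although that figure is rough and your own counts may differ. Transduction with markers near secY, flhBAE and fliE–fliR is another fast way to group them.

For those that turn sensitive, go back to the original isolates and sequence fliQ, fliP and fliR. Make two derivatives of each, one without fliK and one with flk restored. A partly defective pore should lose late export in both. By contrast, losing FlhB's cleaved domain bypasses FliK. If FliK is required, don't conclude that your cells built something for it to measure. It probably just moves through the pore slowly enough to act on FlhB, though that explanation is an inference.

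Next, put FlgE-Bla and FliK-Bla into rodless versions and compare ampicillin minimum inhibitory concentrations with the parent. A drop supports a pore defect, but some pore mutants look normal.

For more alleles, spread about a billion cells from each of ten or more separate cultures, with the spare flhB induced throughout. Try bile-salt plates with 15 µg/mL ampicillin, adjusting to your parent. Replica-plate away the background and pick small colonies along with big ones. When the same change keeps arising independently, see whether the wild-type gene complements it. If it does, add that gene and select again. Extra fliQ can bring out fliP, fliR and fliK mutants.

Keep flk deleted, since pore mutants depend on its absence. You would need a parent with rod genes to recover rod mutants.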